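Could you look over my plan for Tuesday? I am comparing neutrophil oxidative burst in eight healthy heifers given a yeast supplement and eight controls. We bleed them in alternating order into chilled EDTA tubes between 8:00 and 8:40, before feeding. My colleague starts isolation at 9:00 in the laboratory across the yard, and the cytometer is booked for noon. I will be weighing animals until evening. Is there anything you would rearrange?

Keep your timetable. Trouble arises when blood waits more than about three hours before isolation, as when morning tubes are refrigerated until evening. Neutrophils then become increasingly apoptotic despite the cold, whether in EDTA or ACD. Your colleague begins at 9:00, so the oldest tube is only an hour old, and your long day in the barn has no effect on it. You need no courier or change of anticoagulant. Bleed in the alternating order, note the times, run your usual viability stain and burst assay, and compare the groups as planned.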